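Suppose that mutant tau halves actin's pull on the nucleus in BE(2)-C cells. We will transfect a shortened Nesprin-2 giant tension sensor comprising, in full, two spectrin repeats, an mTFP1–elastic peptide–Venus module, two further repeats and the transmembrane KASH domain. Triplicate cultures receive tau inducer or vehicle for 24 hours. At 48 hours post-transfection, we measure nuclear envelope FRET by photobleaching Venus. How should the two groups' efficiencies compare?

A tension sensor reports force only when it is attached on both sides of its elastic peptide. Here, the KASH domain anchors one end in the outer nuclear membrane by binding SUN proteins. The other end finishes in two spectrin repeats and lacks the N-terminal calponin homology domains through which Nesprin-2 giant binds actin.

The construct is therefore effectively a headless, no-force control. It should reach the nuclear envelope and give good donor recovery after Venus is bleached, but actin cannot stretch it in either group. Halving the pull on endogenous nesprins will not relax a peptide that is already unloaded. To detect that change, we would need to restore the actin-binding domains, after which tau induction should raise FRET, and keep the present construct as the unloaded reference.

As built, the sensor should give essentially the same high FRET efficiency in induced and vehicle cultures, even though tau has halved the force on the nucleus.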